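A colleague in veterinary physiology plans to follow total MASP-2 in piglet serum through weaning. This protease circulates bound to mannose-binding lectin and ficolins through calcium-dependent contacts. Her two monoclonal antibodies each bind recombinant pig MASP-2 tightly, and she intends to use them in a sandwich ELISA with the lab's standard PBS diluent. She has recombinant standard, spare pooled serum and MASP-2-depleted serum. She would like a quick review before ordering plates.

The detail that stands out is that the standard is free protein, whereas the serum target belongs to calcium-dependent complexes. Good binding to the first does not establish that the sandwich will detect the second.

Human C1r, a related protease, provides the precedent. Two nanobodies that individually bind purified C1r/C1s tightly in calcium fail as a sandwich in untreated serum. They detect C1r when serum is diluted 1:100 with 5 mM EDTA. If that happens because the assembled complex covers their binding sites, the partners of MASP-2 could do something similar to her antibodies. She might then get an excellent standard curve and wrongly conclude that piglets have very little MASP-2.

With a different protein and different reagents, the analogy justifies a pilot plate, and that plate should determine the buffer.

First, she should make up her standard diluent with and without 5 mM EDTA. Next, she should dilute the spare pool in both, at the dilution she intends for the piglets, since the dilution used for C1r may be too great for MASP-2. She should handle the depleted serum identically, and prepare recombinant MASP-2 in both buffers at a concentration well short of saturation. All six preparations then go on one plate in duplicate, with buffer blanks.

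The pooled serum is the result to look at first. If EDTA increases its signal, the depleted serum must still sit near blank, to exclude a rise in background. The recombinant protein must also remain detectable, to show that the antibodies tolerate chelation. Before expressing results as total MASP-2, she should confirm that added protein is recovered and that serial dilutions give matching concentrations.

I would approve the plan with this pilot placed first. She should run the weaning series in EDTA if all three signal requirements are met. Otherwise, she should retain her standard diluent and trace any poor response to its source before using the piglet samples.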